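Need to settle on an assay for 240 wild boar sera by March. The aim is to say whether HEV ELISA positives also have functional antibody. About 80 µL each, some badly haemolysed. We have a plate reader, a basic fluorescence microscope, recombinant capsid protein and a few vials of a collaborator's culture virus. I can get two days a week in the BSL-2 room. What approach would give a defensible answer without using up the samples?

I'd use a focus reduction neutralization assay in 96-well plates, stained for ORF2. Ask your collaborator for non-enveloped, lysate-derived stock, because supernatant virus is quasi-enveloped and resists neutralization. If supernatant is all they have, strip it with 1% sodium deoxycholate (37°C, 2 hours), remove the detergent by ultrafiltration and retitrate.

Heat-inactivate 20 µL of each serum (56°C, 30 minutes), spin, and screen duplicates at 1:40 and 1:160. Incubate with 50 to 100 focus-forming units for an hour at 37°C, add to HepG2/C3A cells, and fix a week later to suit your room access. Test the ELISA positives plus 20 negatives, with a known neutralizing serum on every plate.

Pilot a dozen first, including haemolysed negatives, to check toxicity, virus needs and whether a 50% cutoff clears background.

If virus is short, test whether sera block your capsid protein binding to cells, and validate that surrogate against neutralization on 30 to 40 samples.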